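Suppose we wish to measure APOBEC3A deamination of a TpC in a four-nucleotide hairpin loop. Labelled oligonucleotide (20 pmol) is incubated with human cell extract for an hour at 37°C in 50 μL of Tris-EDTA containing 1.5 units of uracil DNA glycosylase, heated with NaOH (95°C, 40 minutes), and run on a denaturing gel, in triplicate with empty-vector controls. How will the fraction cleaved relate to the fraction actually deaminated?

The fraction cleaved should closely match the fraction deaminated, once the empty-vector background is subtracted.

Cleavage requires two steps after deamination: the glycosylase removes the uracil, and hot alkali breaks the resulting abasic site. Forty minutes in NaOH at 95°C takes the second step essentially to completion.

The first step deserves a moment's thought, because uracil in a tight loop is excised more slowly than uracil in unstructured DNA. If excision lagged badly, we would underestimate deamination. On the common definition of a unit, about 60 pmol per minute, 1.5 units could nominally process roughly 5,000 pmol in an hour, and we have at most 20 pmol. Even allowing for subsaturating substrate and a considerably slower rate in the loop, little uracil should remain. The glycosylase needs no magnesium, so it works in EDTA, which also suppresses most extract nucleases.

We can therefore divide the product band's intensity by the sum of product and intact bands. A corrected value of 30% means that about 30% of the hairpins were deaminated.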